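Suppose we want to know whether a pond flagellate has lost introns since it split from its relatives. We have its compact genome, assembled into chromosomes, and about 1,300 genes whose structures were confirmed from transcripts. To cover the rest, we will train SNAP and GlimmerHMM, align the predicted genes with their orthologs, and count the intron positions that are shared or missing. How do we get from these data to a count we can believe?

Most people export the training genes once, with 1,000 bases on either side, and give them to both programs. The flaw is that the programs respond differently to that flanking DNA. SNAP can lose up to roughly ten points of exon accuracy relative to short flanks, which is comparable to giving up most of your training genes. GlimmerHMM tends to stay level or improve a little. In our project, wrong exons could pass for intron losses or gains.

So we choose a flank for each program before adjusting anything finer. First, put away one chromosome's curated genes for the final test, and take out another group for tuning. Next, export the remaining genes with 250, 500 and 1,000 bases per side. Move the exon coordinates accordingly, and make sure no gene goes missing. Now comes the essential part: train each program on every export, and run all six models across the chromosomes holding the tuning genes.

When you score, look only between each curated start and stop codon. A prediction elsewhere might be an undiscovered gene. An exon counts only if both ends agree. Sensitivity is correct exons over reference exons, and specificity is correct exons over predicted exons.

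Our question concerns splice positions, so choose by exon scores. Steady whole-gene scores can conceal a large decline. Keep two exports unless the same length suits both programs, and if you are forced to share, accommodate the one that reacts more strongly.

Finally, resample the training genes to check the ranking, since a point or two may be chance, and score the test chromosome once. Repeat the comparison whenever the training set grows. If you cannot compare, try 250 for SNAP in a compact genome like ours, remembering that the evidence is sparse and other genomes may differ. With the models settled, we can begin counting introns.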